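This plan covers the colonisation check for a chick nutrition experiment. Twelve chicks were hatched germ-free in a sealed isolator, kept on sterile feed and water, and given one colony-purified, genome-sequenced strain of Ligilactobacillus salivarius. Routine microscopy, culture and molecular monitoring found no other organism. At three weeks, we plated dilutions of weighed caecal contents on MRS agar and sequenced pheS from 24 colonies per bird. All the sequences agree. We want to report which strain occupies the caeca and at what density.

The essential step is to compare the colony sequences with the sequence of the administered strain. If they match, we will accept the ordinary reading that this strain has colonised the birds.

That reading would be unsafe in farm chickens, which can acquire several types of a bacterium. With caecal Campylobacter, for example, the colonies available for picking can all belong to one type while another abundant type grows on the same plate. Composition then has to be assessed by deep sequencing of the sample and of the entire plate growth. Our chicks began germ-free and received a single clone, so there is no mixture for picking to distort. Standard identification and plate counts are sufficient.

1. We will file the inoculum and isolator monitoring records with the results, since they are the basis for describing the birds as carrying one strain.
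2. We will check that the PCR blanks and diluent-only plates were negative, trim the traces and repeat any ambiguous reads.
3. We will align each pheS sequence with the inoculum genome and record the number of matches per bird.
4. We will count plates bearing 30 to 300 colonies. Colony-forming units per gram equal the count divided by the grams of original caecal contents delivered to that plate, allowing for every dilution.
5. We will convert each bird's density to log10 units and report the individual values, their mean and their standard deviation. We will note that all the birds shared one isolator.

The report will state that the chicks were colonised by the administered strain at the measured culturable density. The controlled housing and monitoring support the absence of other strains, while the picks confirm the identity of what grew. We do not plan any plate sweeps or deep amplicon sequencing.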